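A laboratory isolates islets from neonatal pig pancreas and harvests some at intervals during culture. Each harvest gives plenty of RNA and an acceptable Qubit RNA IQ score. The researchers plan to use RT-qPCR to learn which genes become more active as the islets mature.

The earliest harvests still contain acinar cells, whose RNases cut RNA. Cut templates amplify late, so the disappearance of these cells can mimic rising expression. IQ reports dye binding, which fragments may retain, and can look acceptable despite severe damage. Therefore, presume days 0 and 1 degraded, with an RNA integrity number (RIN) around 2 to 3. Measure RIN by electrophoresis and compare only groups with similar values, preferably 7 or more. Evidence on IQ is limited, so check it against RIN and reference-gene Ct in intact through badly degraded samples before trusting it.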